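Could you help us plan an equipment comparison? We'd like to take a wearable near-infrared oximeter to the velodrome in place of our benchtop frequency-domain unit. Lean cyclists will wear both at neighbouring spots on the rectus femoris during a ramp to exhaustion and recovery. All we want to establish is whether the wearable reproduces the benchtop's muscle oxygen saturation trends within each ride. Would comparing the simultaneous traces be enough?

Yes. Your claim concerns agreement between instruments, and simultaneous traces test exactly that.

I would ask for more if you meant to explain why one cyclist desaturates further than another. On both frequency-domain and continuous-wave devices, athletes with thicker fat over this muscle show smaller falls, so that question requires probe-site thickness however well the devices match. But a wearable that follows your benchtop unit still follows it if the two share a bias.

Here is how I would run it:

1. Secure and shield both probes, checking that neither picks up the other's light.
2. Synchronize the clocks and mark light pedalling, exhaustion and recovery.
3. Put the recordings on a common time base with the same averaging window.
4. Express each as a change from its own light-pedalling value and overlay them for every ride.
5. Compare the direction, timing and size of the changes, plotting the difference between devices over time.

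If the traces track closely enough for your use, report that the wearable reproduces the benchtop trends and take it to the track.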